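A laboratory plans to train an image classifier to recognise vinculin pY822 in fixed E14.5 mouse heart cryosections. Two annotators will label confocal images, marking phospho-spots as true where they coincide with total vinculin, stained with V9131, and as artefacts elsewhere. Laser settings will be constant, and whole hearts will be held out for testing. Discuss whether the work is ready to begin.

Model answer: The plan takes its ground truth from one detector that is assumed to cover all forms of the target. Detection depends on particular local features, however, and a form that does not display them is reported as absent. Standard searches for genomic repeats illustrate this. They find dispersed elements and short motifs but can overlook long tandem arrays, while still returning a believable total.

V9131 likewise gives a convincing picture of adhesions while omitting a pool of vinculin. The annotators would label that pool as artefact, and the classifier would learn to discard it. Held-out hearts would not expose the undercount, because their labels would contain the same error.

The work is therefore not ready. In developing mouse heart, most pY822 forms cytoplasmic puncta that are unlabelled by V9131 or V4505, possibly owing to a change in conformation. Real phospho-staining need not be a subset of total staining.

The labels should be rebuilt without reference to overlap. Annotators should examine whole cardiomyocytes in single planes, with alpha-actinin marking the cells and N-cadherin their junctions. Identically stained, stage-matched Y822F hearts, which cannot carry this phosphate, should supply the artefact examples and the intensity threshold. Training should start only after confirming that the puncta disappear in those controls.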